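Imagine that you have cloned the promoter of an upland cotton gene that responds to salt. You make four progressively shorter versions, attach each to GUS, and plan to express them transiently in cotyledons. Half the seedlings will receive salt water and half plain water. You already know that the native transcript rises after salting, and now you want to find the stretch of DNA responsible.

The customary move is to borrow GV3101 from tobacco work, which can leave weak fragments invisible in cotton. LBA4404 offers roughly ten times its signal, and four times that of EHA105, so begin there when detection is your only problem. But you are studying stress. LBA4404 and Silwet L-77 both stir up wound-responsive transcription, which could mask your salt effect. Put every construct in EHA105 with 0.01% Tween 20. The evidence for these ratios is sparse, so pilot your weakest fragment, and check the wound marker GhWRKY40 against uninoculated plants.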